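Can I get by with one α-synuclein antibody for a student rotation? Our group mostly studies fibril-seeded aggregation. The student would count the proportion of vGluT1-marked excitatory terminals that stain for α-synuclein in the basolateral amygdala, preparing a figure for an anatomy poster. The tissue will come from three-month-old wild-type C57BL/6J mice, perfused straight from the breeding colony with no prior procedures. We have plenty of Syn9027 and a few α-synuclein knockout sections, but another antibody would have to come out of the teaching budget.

Yes, Syn9027 is enough.

Antibody choice matters a great deal in mouse basolateral amygdala one month after α-synuclein fibrils are injected into the striatum. There, Syn1 labels about a quarter of vGluT1 terminals and Syn9027 about three quarters, even though mean intensity falls similarly with both. Anyone counting terminals in that tissue needs the pair, and should report intensity alongside the counts.

Your mice are wild-type and will have had no injections, so there is no seeded aggregation and no resulting drop in staining to score. In unseeded wild-type basolateral amygdala, both antibodies label most vGluT1 terminals, and either serves for this count. The student can follow the ordinary procedure.

1. Stain the sections for vGluT1 and Syn9027 in one run. Put the knockout sections through the same solutions to show what nonspecific signal looks like.
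2. Image the basolateral amygdala at comparable levels in each mouse. Keep the acquisition settings constant and avoid saturating the detector.
3. Choose terminals with only the vGluT1 channel visible, so that bright α-synuclein spots don't attract the eye. Outlining 20 terminals per image is a workable amount.
4. Transfer those outlines to the α-synuclein channel and measure the background-subtracted intensity within each.
5. Set a cutoff above the signal in knockout terminals and use it for every animal.
6. Calculate percent positive as 100 × positive terminals / terminals measured. Average the images within each mouse, then summarize across mice, since the animal is the independent unit.

On the poster, name the antibody and describe the result as the percentage of vGluT1 terminals that stain for α-synuclein. Expect a clear majority to be positive. Leave the teaching budget alone and have the student start with the Syn9027 you already own.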